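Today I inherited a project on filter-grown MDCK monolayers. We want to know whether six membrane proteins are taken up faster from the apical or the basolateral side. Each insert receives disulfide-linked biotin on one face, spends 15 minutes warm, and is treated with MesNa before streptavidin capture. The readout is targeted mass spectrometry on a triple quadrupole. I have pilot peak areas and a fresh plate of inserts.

A quick ratio of these areas could mistake uneven stripping for polarized endocytosis. If MesNa reaches one face poorly, more surface label survives there, and the instrument cannot tell where a peptide came from.

I therefore need never-warmed, stripped inserts for each face. Fluorescent streptavidin staining after permeabilization, relative to unstripped inserts, will give me the leftover fraction r and the extra fraction f gained on warming. I can then calculate the spurious portion as r(1 − f) / [f + r(1 − f)]. Were r 1.5% and f 1%, it would be about 60%.

If it is appreciable, I will follow stripping and quenching with 30 minutes of ice-cold free streptavidin at 25–50 µg/mL on intact monolayers. Both chambers get five washes, since any carried into the lysate would cost me real signal. For each peptide, I will subtract the identically treated cold control before dividing by that face's surface pool.

Findings elsewhere are mixed, and filters may hinder blocking. I will first check that control staining disappears while vesicle staining persists.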